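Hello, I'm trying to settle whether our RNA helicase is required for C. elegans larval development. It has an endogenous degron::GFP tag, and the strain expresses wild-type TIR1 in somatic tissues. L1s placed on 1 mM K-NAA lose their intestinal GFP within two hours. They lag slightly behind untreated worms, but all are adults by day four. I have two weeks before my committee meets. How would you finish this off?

Spend the first week testing both auxins separately at 4 mM, and the second repeating it. Your slight lag on K-NAA could be outright arrest on IAA. The stronger compound varies with the target, and rapid intestinal clearance offers no guide, possibly because other cells determine whether growth stops.

Prepare four batches of medium. One gets 4 mM IAA from a 400 mM stock in ethanol, and its control gets 1% ethanol. The third gets 4 mM K-NAA, and its control gets nothing. Plate at least 100 synchronized helicase L1s on each, with a parallel set of the TIR1-only parent.

Log stage and percent arrest every day for four days so that slow worms aren't mistaken for stalled ones. Look at adult gonads, and extend your imaging to several tissues, keeping the two-hour wait.

If either auxin causes arrest in both runs while controls stay healthy, tell the committee that the helicase is required. Report a persistent lag as a delay. If development proves normal on both with depletion verified, say that you detected no requirement and propose a null allele.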